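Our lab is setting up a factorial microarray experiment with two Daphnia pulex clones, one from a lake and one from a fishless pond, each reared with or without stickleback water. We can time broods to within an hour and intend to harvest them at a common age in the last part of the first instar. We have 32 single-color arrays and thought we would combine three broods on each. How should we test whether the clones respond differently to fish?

The most important change is to hybridize broods separately and measure how close each is to molting. Even tightly timed broods can fall into molt sub-stages that outweigh the cue. If exposed broods trail controls in just one clone, you will see a false clone-by-cue interaction, and pooling makes that impossible to untangle.

1. Freeze each brood in its own tube, with similar numbers of siblings. Collect spares, since matching costs samples, and amplify the RNA if necessary.

2. Confirm that the array carries chitin synthase 1 (kkv) and neverland1 (nvd1). Both are low after a molt, intermediate in transition and high before the next.

3. Run every good extract if you can. Otherwise, assay the markers by RT-qPCR against stable reference genes and choose exposed and control broods with similar levels. That prescreen is untested, so verify the match on the arrays.

4. For each clone, make a principal component plot of roughly 500 highly variable genes and shade it by marker level. Define sub-stages from these plots, because timing depends on clone and temperature.

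5. Count broods by clone, treatment and sub-stage. Test the interaction only within a sub-stage where all four groups are replicated, and report exclusions and imbalance. If all broods share a sub-stage, exclude none.

6. Calculate phase as the first principal component of the markers' normalized log intensities.

7. In limma, fit `~ phase + clone * treatment` and test the interaction.

8. Confirm that phase scores overlap across groups, since otherwise the effects cannot be separated. Compare estimates with and without phase, looking closely at cuticle and protease genes without discarding them.

Evidence for these sub-stages is limited to one clone, and a cue-driven delay is unproven. Adjustment would remove such a delay's effects, so also model phase as a response. An added harvest soon after molting may give you a cleaner comparison.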